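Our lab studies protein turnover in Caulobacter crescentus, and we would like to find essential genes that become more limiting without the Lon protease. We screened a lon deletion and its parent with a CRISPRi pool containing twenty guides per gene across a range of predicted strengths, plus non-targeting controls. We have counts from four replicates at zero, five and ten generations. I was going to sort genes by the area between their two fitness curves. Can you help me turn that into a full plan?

Keep the area score, but give equal standing to a second one, the difference in fitted fitness at zero predicted strength. Genes that barely tolerate repression in the parent bottom out early in both strains. Losing Lon can make them more fragile while opening only a sliver of area at the weak end.

Normalize your ten-generation log2 fold changes to the controls. Fit sigmoids over strengths from 0 to 1, leaving fitness at zero free and allowing midpoints below zero. For all genes, subtract parent from deletion, both across the curve and at zero. Use a paired bootstrap over guides and replicates for 95% intervals. Your candidate list is the union of genes whose interval excludes zero on either score, with negative differences meaning greater dependence without Lon. Any false discovery correction should cover both scores together.

Where even the weakest guides have bottomed out in both strains, turn to your five-generation samples. A single mispredicted guide can shift an intercept, and this score has had little validation, so look for agreement among weak guides and retest key genes individually.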